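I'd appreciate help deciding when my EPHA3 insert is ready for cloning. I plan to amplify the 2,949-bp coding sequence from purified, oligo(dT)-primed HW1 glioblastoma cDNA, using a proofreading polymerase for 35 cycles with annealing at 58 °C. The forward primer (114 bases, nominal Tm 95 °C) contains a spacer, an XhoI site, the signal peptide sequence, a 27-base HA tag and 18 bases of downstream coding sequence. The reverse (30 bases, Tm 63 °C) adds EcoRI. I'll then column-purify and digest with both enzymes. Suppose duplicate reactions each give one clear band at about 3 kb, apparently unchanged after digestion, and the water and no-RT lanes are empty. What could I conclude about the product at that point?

My first question is whether the forward primer works at 58 °C. Its nominal 95 °C Tm describes a full match, whereas on the original cDNA the 60 signal-peptide bases and the last 18 bases pair separately, with the tag looped out. The long match tethers the short one, which should help priming. A proofreading enzyme could trim an unpaired end and lose the tag, but it would have to remove about 45 bases before extension won, so I expect that to be a minority route. Once tagged copies exist, they match the whole primer.

Next I consider sequence errors. At a rough 99.5% coupling efficiency, only about 55% of a crude 114-mer is full length. Most failures lack the 5′ XhoI site and won't clone, but some carry internal deletions. These, together with polymerase errors, could spoil some clones, though hardly all.

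I expect a product of roughly 3.0 kb. Digestion removes only a few bases from each end, so an unchanged band is just what I should see. It argues against internal XhoI or EcoRI sites away from the ends, provided the enzymes were active, but cannot demonstrate end cutting.

I would conclude that this is a reproducible, RNA-derived product of the right size, very probably HA-tagged EPHA3, and ready to clean up and ligate. The gel cannot establish the tag or reading frame, so I would sequence several clones across the whole insert, paying particular attention to the long primer region.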